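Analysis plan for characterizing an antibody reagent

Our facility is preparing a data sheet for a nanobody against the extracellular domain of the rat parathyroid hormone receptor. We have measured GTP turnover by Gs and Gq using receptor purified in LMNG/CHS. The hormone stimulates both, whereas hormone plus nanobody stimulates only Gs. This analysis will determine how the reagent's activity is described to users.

Labeling the nanobody a selective Gq blocker now could credit it with an effect that requires detergent. Micelles can silence one response to one ligand combination even though Gs signaling remains normal.

We will therefore transfer the same receptor batch into lipid bicelles and measure both pathways with buffer, hormone, nanobody and the mixture. Dunnett's test will compare each treatment with buffer in the matching environment. Restored Gq activity will be reported as an environment-dependent loss. The data sheet will claim selectivity only if the loss holds in lipid and in cells.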